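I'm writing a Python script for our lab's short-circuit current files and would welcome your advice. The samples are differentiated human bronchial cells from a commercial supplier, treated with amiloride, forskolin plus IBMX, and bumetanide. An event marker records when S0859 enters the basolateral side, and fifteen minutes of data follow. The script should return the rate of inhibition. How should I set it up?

Have the script read a matched CFTR-blocked recording too. S0859 triggers a small, passing increase that persists without CFTR activity and biases fits starting at your marker. Its sensitivity to CaCCinh-A01 suggests calcium-activated chloride channels, though evidence is limited.

By default, fit I(t) = I∞ + A·exp(−t/τ), a plateau plus a decay, only after the control's increase has ended. Permit subtraction of the baseline-corrected control only when it recovers to baseline, because some preparations lose current independently of CFTR. For CaCCinh-A01 runs, start after mixing, provided the increase disappears and cAMP-stimulated current is undiminished.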